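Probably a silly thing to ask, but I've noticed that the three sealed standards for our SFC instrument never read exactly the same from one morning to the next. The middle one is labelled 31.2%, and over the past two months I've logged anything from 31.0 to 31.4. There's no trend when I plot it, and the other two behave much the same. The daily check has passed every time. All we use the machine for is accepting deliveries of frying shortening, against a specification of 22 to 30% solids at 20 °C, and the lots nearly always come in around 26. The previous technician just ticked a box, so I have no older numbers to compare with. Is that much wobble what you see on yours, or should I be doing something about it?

That much wobble is normal, and you don't need to do anything about it. A spread of 0.2 either side of the labelled value is ordinary repeatability for a benchtop SFC instrument, and comes from electronic noise and small changes in temperature and tube position. Your readings are centred on the label, show no trend and pass the daily check, which is just how a healthy instrument behaves.

It also makes no practical difference to your deliveries. A lot at 26% is four percentage points from either limit, about twenty times the variation you're seeing.

Keep writing the numbers down, since your two months of readings now provide the baseline you were missing. I'd only look further if the check failed again on a repeat, or if the readings began moving steadily one way. Otherwise, carry on as you are.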